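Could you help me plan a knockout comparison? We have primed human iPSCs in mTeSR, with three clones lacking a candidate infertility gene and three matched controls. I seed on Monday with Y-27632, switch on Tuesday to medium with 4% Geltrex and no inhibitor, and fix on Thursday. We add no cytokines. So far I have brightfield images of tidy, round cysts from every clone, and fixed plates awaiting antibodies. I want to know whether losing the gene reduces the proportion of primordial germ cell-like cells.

Move the first Geltrex addition to Monday, two hours after seeding, before you compare genotypes. Cells overlaid after a full day mostly become epiblast-like cysts or amniotic tissue, without germ cell-like cells. Your tidy cysts fit that outcome. Controls and knockouts could both score zero, making an essential gene look dispensable. Stain an existing control plate to check, and set up again as follows.

1. Coat plates with 1% Geltrex for at least an hour at 37°C.
2. Seed single cells at 30,000 cells/cm² in mTeSR with 10 µM Y-27632. Record each clone's seeding time and incubate at 37°C.
3. Two hours later, gently replace the medium with mTeSR containing 4% (v/v) Geltrex, mixed cold, and 10 µM Y-27632. The freshly dissociated cells still need the inhibitor.
4. At 24 hours after seeding, give fresh overlay without Y-27632.
5. Renew the overlay daily, always including Geltrex.
6. Fix on days 3 and 8, and co-stain TFAP2C, SOX17 and NANOG with a nuclear dye. SOX17 alone would also count endoderm.
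7. Divide marker-positive cells by all cells for each clone, and compare genotypes across independent differentiations.

Stagger the seeding so that every clone waits equally long for its overlay. Controls should give a few percent on day 3 and roughly a fifth TFAP2C/SOX17 double-positive cells on day 8. Include control wells given 500 nM LDN193189 for the first two days to show what failed specification looks like.

Also stain spare wells for ISL1 at 24 hours. Amnion-like cells appear first and induce germ cell fate in their neighbours, so a knockout could lower the yield indirectly by disrupting them.

Two hours is a working choice rather than a proven optimum. Try overlays at 2, 12 and 24 hours in your parental line, choose by day 3 marker counts, and use that interval for all six clones.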